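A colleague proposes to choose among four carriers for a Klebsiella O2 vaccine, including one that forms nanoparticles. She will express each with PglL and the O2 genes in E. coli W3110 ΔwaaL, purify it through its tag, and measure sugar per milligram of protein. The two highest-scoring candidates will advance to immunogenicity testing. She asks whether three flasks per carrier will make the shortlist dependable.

Three flasks are a reasonable start for judging variation, but replication cannot reveal a limitation shared by every flask. The plan needs a host check before it ranks anything.

W3110 ΔwaaL retains the O-antigen genes wbbH-wbbL. They are usually ignored because K-12 produces no O-antigen, but they suppress PglL glycosylation with O2. A carrier that is about one tenth glycosylated in this host can be about nine tenths glycosylated once they are removed. Tag purification collects modified and unmodified protein alike, so she could end up choosing among mostly bare proteins and discarding a useful candidate.

She should amend the plan as follows.

1. Induce a small culture for each carrier, with a matching control that lacks PglL.

2. Probe whole-cell lysates for the tag, keeping every band below saturation. Divide the signal in the ladder above the unmodified band by the total carrier signal. She should not presume the answer, since some conjugation systems work well with only waaL deleted.

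3. Where conversion is poor, confirm that the cells synthesise O2.

4. With synthesis confirmed, remove the five genes from wbbH through wbbL in a single lambda Red knockout.

5. Test the carriers in both hosts side by side, recording conversion and yield per litre. The improvement is not confined to one carrier, though she cannot count on an equal gain for all four. Nanoparticle conjugate made in the deletion host retains the native O2 structure, which is encouraging for her particle candidate.

6. If conversion stays poor, investigate O2 supply and PglL expression before blaming the carrier.

I recommend approving the pilot blot now and holding the shortlist until it is read. If most carrier is already glycosylated, she should proceed as written. If little is glycosylated although O2 is being made, she should build the deletion strain and run her triplicates in the better host.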